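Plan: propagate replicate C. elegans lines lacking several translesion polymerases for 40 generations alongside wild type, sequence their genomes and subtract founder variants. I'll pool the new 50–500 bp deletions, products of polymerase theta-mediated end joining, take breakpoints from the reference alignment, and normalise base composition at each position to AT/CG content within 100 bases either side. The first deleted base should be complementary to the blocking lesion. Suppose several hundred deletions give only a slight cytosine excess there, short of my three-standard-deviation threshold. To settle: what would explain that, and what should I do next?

The prediction requires the called breakpoint to mark where the nascent strand stalled. Probably only one end of each deletion does so, which halves the signal. That alone is insufficient: with 600 correctly oriented ends and 18% background cytosine, three standard deviations is roughly five percentage points, whereas exclusively guanine lesions would add about forty.

Junction formation can remove much more. Polymerase theta joins ends at short microhomologies, sometimes after trimming, and the aligner then places the breakpoint arbitrarily within the shared sequence. A one-base shift moves the informative cytosine out of the scored position. Since most simple deletions are susceptible, the dilution could be severalfold, and a mixture of lesions would weaken the signal further. Local normalisation corrects neither effect.

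The likeliest reading is a guanine-lesion signal blurred by pooling, although the slight excess does not establish it. The next step is to reanalyse the existing junctions, separating deletions with insertions, whose ends may better preserve the stall site, from simple deletions with and without microhomology. Right-hand ends should be reverse-complemented, and each class compared with simulated deletions aligned identically. A sharper cytosine peak in the unambiguous classes would support blocking at guanines, while adequately populated but flat profiles would favour mixed lesions or extensive trimming.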